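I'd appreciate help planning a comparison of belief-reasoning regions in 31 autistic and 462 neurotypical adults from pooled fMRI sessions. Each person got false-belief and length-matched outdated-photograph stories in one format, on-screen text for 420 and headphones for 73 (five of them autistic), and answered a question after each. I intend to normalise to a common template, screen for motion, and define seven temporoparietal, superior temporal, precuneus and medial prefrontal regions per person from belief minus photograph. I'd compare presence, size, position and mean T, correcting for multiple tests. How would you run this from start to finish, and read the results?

Let's first write down what differs between the groups besides diagnosis. Format stands out, since listening and reading drive temporal cortex differently. But each person's belief and photograph stories share a format, so most sensory activity subtracts out. Any remainder needs unequal representation to bias the comparison, and we have headphones for 5 of 31 autistic adults, or 16%, against 68 of 462, or 15%. Even a format effect of a full standard deviation would shift the group difference by only about 0.014 standard deviations. We can keep everyone.

Motion and amount of data cancel less automatically, because T and thresholded size both fall as noise rises. We should check their balance and adjust for them, but nothing given suggests they would dominate.

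So we fix exclusion rules first, then realign, normalise, smooth and fit each person's belief-minus-photograph model with motion regressors. We define the seven regions using identical thresholds and search spaces, independent of diagnosis. We compare presence with Fisher's exact test or penalised logistic regression. Where a region is found, we regress log size, peak coordinates and mean T on diagnosis, format, age, sex, motion, run count and, where available, IQ and coil. We correct across the planned tests, check question accuracy, and repeat the comparison in a matched subset and in the text-only participants. Five autistic listeners are too few for a useful interaction test.

This plan should give us an interpretable comparison. With 31 against 462, we have roughly 80% power for half a standard deviation before correction, and about 0.7 after it. A corrected difference that holds in the matched subset supports a group difference on this task. If none appears, we report the intervals and conclude that large differences are unlikely, while small ones remain possible.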